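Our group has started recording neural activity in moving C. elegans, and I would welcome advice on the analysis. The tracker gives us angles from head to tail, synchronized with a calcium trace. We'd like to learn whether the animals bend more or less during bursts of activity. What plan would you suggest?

Ask that question separately for undulation and turning. Their strengths usually vary inversely, so a combined measure can conceal changes in both.

Start by deriving eigenworms, the principal components of wild-type postures during travel and turning. Project every frame onto the leading two and reconstruct it to recover the regular wave. Treat whatever remains as turning. For each mode, add the absolute segment angles, which preserves changes that favor neither side. Finally, keep only forward locomotion, average each amplitude around the burst peaks, and compare it with baseline across animals.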